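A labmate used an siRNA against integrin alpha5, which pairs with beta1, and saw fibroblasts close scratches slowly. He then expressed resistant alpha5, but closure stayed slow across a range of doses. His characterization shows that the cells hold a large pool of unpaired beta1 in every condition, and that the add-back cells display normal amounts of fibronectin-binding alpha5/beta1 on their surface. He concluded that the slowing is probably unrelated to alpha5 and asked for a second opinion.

His reading is reasonable. A failed add-back can mislead when the restored protein needs a partner and too little of that partner is available. The new subunit then remains unassembled, and a specific phenotype persists until both are supplied. With an obligate heterodimer such as an integrin, that possibility deserves a look.

Here the cells have beta1 to spare, and the added alpha5 has reached the surface in a receptor that binds its ligand. The complex has been restored, yet the cells remain slow. A beta1 plasmid would address a shortage that these cells do not have, so there is no reason to add one.

He should proceed with the ordinary follow-up for a suspected off-target effect. That means setting this siRNA aside, trying independent siRNAs against other parts of the transcript, confirming comparable depletion, and repeating the scratch assay beside a non-targeting control. If those cells close normally, the original reagent is the likely cause. Meanwhile, he should not attribute the slow closure to alpha5.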